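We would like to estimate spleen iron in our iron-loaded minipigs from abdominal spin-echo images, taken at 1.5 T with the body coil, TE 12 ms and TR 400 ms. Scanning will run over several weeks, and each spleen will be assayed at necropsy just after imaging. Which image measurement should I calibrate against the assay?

For minipig liver at your timing and up to 34 mg/g dry tissue, the organ's own signal fits iron better than the usual ratio to muscle, on at least one 1.5 T scanner. Spleen may behave differently, so try both. Regress ln(assayed iron) on mean spleen signal, then on spleen/paraspinal muscle, and predict each pig from a fit that omits it. Track scaling with a phantom. Choose spleen signal alone if its errors are smaller and scaling holds steady. If the ratio matches or beats it, or both tissues drift together, choose the ratio.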